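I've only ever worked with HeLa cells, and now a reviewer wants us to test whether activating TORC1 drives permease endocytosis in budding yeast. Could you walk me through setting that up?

The standard test is to add a good nitrogen source to cells growing on a poor one and follow Gap1-GFP to the vacuole, the yeast lysosome. TORC1 inhibits the kinase Npr1, freeing the adaptors Bul1 and Bul2 to promote Gap1 ubiquitination.

1. Request Gap1-GFP wild-type and bul1 bul2 strains in the Sigma1278b background, which responds well to ammonium, ideally as prototrophs.
2. Grow them shaking at 30°C in 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, with 2% glucose and 0.1% proline, to an OD600 of 0.3 to 0.5.
3. Split into untreated, 20 mM ammonium sulfate, rapamycin alone, and rapamycin followed by ammonium. Give 200 ng/mL rapamycin 30 minutes beforehand.
4. Image live cells in their own medium with a 100× oil objective at 0, 30, 60 and 120 minutes. Measure rim signal in 100 cells across each of three experiments.
5. Confirm TORC1 activation by blotting for phosphorylated Sch9 or Rps6 at 0, 2, 5 and 30 minutes. Use TCA and bead beating, since RIPA alone will not break yeast.

Expect the rim to clear in wild type and persist in bul1 bul2. Rapamycin can itself downregulate Gap1, so if that control is ambiguous, test whether genetic TORC1 activation, such as deleting NPR2, lowers surface Gap1 on proline.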